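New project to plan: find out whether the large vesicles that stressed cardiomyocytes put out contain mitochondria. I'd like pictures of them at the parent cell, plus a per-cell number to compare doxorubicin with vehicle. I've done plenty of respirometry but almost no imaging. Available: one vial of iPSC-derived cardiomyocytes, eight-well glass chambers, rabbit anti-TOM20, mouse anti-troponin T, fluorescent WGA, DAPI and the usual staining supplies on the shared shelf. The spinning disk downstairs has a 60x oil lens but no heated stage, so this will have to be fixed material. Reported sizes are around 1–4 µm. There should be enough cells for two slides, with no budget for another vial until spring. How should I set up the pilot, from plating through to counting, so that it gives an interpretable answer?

Use one slide to establish conditions and the second to repeat, counting WGA-outlined buds that enclose TOM20. Avoid routine 0.1% Triton X-100, which can strip large vesicles even from fixed cells.

- Coat with fibronectin or Matrigel, plate slightly below the supplier's recommended density to leave free edges, and allow about a week to recover.
- Assign three wells to vehicle, three to 0.5 µM doxorubicin for 24 hours, and one per treatment to no-primary controls.
- Without rinsing, add an equal volume of warm 8% PFA for 45 minutes at 37°C. Wash gently, apply WGA at 5 µg/mL for 10 minutes, rinse, and count buds in a few fields before any detergent.
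- Permeabilize with 0.0015% SDS plus 0.0006% Triton in PBS for eight minutes at room temperature. Wash once, gently.
- Block and stain in 3% BSA, keeping everything detergent-free. Start primaries at 1:200 overnight at 4°C, then secondaries at 1:500 for an hour. Put TOM20 in far-red because doxorubicin fluoresces orange-red. Add DAPI and image in PBS.
- Confirm the chambers have coverslip bottoms, then collect stacks at 0.3 µm steps, covering about 50 cells per well.

Count blind, scoring attached 1 to 4 µm vesicles and confirming TOM20 is inside using side views. Report total and TOM20-positive vesicles per troponin-positive cell, summarized by well. These are lower bounds, since even gentle staining can remove roughly half, so recount your earlier fields in both groups. Score cells with fragmented nuclei separately, since apoptotic blebs look similar.

For slide two, lower the dose if death dominates. The detergent mix is unproven in cardiomyocytes, so if cellular TOM20 is faint, raise it slightly or try 0.05 to 0.1% saponin throughout, rechecking retention. One vial gives only technical replicates, so treat differences as preliminary.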